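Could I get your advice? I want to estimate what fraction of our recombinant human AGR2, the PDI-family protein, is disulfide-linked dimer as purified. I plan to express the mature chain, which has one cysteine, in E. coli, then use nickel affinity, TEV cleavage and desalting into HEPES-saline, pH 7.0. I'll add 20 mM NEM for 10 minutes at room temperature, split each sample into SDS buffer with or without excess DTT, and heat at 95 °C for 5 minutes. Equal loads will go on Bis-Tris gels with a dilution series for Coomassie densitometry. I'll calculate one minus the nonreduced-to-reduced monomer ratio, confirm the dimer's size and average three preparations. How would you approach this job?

The measurement depends on freezing the thiol state before unfolding allows disulfides to form or exchange. At an illustrative 1 mg/mL, mature AGR2 of roughly 18 kDa supplies about 55 µM cysteine, so 20 mM NEM is a several-hundredfold excess. Exposed thiols react at very roughly 100 to 1,000 per molar per second at pH 7, giving a half-life below a second. Even a hundredfold slower site would be essentially blocked within ten minutes, whereas NEM hydrolysis takes hours. Any buried thiol would meet the remaining NEM as SDS exposes it.

Leftover NEM consumes some DTT, but the stated excess covers that, and NEM cannot recreate a reduced disulfide. Heating may add NEM to a few lysines, but at 125 Da each, these adducts would neither crosslink the protein nor move it out of the monomer region.

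AGR2 also dimerizes noncovalently, which would confuse a native size measurement. Hot SDS should dissociate that form. With only one cysteine per chain, intramolecular disulfides and longer disulfide-linked ladders are impossible, so the monomer gained on reduction should come from dimer, and the size check guards against a different partner. Air oxidation during nickel purification or reductant carried in with TEV could alter the fraction, but both belong to the as-purified state being measured.

The calculation also holds. If 30 of every 100 chains are linked, the monomer ratio is 0.7 and the result is 0.3, the fraction of chains in covalent dimer. Comparing monomer with monomer avoids assuming that dimer stains identically, and the dilution series exposes saturation. Subtraction would be imprecise at only a few percent dimer, but a faint dimer band would make that case evident.

None of these risks is likely to distort the intended estimate materially. With fairly high confidence, go ahead as planned.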